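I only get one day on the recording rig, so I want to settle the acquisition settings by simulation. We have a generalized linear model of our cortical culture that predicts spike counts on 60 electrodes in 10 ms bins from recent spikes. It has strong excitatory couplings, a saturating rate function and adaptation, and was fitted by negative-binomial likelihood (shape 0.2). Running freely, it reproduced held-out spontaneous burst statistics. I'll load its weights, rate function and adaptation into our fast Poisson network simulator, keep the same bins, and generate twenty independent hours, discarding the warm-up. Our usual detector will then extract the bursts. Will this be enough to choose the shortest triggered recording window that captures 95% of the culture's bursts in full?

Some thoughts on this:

Copying the weights, rate function and adaptation preserves the expected count for a given spike history, but the Poisson simulator changes the scatter around it. Under the usual convention, a negative binomial with shape 0.2 has a variance equal to the mean plus five times the mean squared. At a mean of one spike per bin, that is six, against one for Poisson. The chance of an empty bin is about 70%, against 37%, and large counts are much more common.

Those differences would not simply average away, because each sampled count feeds back through strong excitatory couplings. An unusually large count can ignite a burst, and a run of empty bins can help end one. With Poisson sampling, bursts may become rarer or more stereotyped, and their durations may shift. I cannot tell you the direction, since steadier firing both sustains excitation and builds adaptation. Your held-out validation supports the model with its original noise, and the window depends on the duration tail that this substitution could distort.

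Runaway firing worries me less, as the saturating rate function bounds the mean, and keeping the 10 ms bins preserves the timing of the couplings. Twenty hours should also be ample if bursts are reasonably frequent. Even one per minute gives 1,200 bursts, so the standard error on 95% coverage is about 0.6 percentage points if they are roughly independent. More hours, though, would only make an answer from the wrong process more precise.

As it stands, I would not use this simulation to set the window, and I am fairly confident the mismatch matters. Replace the sampling step with the fitted negative binomial, which you can do by multiplying each electrode's Poisson mean in every bin by a fresh gamma variable with shape 0.2 and mean one. Confirm that this version reproduces the held-out burst durations with your usual detector, then choose the shortest window around the trigger that contains 95% of bursts in full.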